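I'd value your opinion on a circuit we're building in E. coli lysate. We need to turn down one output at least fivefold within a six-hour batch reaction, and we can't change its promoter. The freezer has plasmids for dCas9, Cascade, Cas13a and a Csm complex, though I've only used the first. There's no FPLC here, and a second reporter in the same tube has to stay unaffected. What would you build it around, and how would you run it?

I'd use dCas9, expressed in the lysate. You know it, it needs no purification, and fivefold is realistic.

- Try three or four guides beside NGG PAMs, targeting the existing promoter or the nontemplate strand early in the gene. Avoid sequences shared with the second reporter.
- Start around 1 nM reporter, 1 to 3 nM dCas9 plasmid and 2 to 5 nM guide plasmid at 29°C. Protect linear templates with GamS.
- Express dCas9 and guide for an hour or two before adding reporters, since early output limits repression.
- Compare both reporters against a nontargeting guide at equal DNA load.

If repression falls short, combine two guides or make lysate from cells expressing dCas9. Cascade is the fallback if PAMs are limiting. Avoid Cas13a and Csm with Csm6, whose collateral RNA cleavage threatens your second reporter.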